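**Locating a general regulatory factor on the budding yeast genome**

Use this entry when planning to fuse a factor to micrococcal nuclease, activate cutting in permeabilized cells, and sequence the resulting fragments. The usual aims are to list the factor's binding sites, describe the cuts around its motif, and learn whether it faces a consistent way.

1. Choose the 33-residue linker containing 3×FLAG. An eight-residue tether sounds more precise, but yields essentially the same cuts or, in bench experience, sometimes none.
2. If a short linker is unavoidable, compare it with the long one and free nuclease in a calcium time course on agarose, and blot for the fusion. Remake a missing or degraded fusion, abandon an intact one that fails to cut, and keep one that cuts well.
3. Add 2 mM calcium at 30°C and stop at about 30 seconds, because early peaks reproduce well and contain strong motifs.
4. Correct for depth by multiplying counts by genome size over mapped fragments, then subtract equally scaled free nuclear nuclease as background.
5. Orient strong matches (p < 0.001) by strand and average ends per base across 100 bp. A single cut flank reveals orientation, but two do not rule it out.
6. Report the 30-second sites. Poor-motif peaks from longer digests may be nonspecific, so withhold them until an independent assay confirms them.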